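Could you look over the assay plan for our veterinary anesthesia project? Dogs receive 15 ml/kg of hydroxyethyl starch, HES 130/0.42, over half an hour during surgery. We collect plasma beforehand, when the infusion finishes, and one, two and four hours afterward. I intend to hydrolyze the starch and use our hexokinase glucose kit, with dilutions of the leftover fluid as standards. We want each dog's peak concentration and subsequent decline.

Add a total-glucose assay, and use it from the peak onward. Your kit sees only glucose units without hydroxyethyl groups, so your standards work only if the circulating starch keeps its original degree of substitution (DS). DS rises in the body, probably because lightly substituted material is cleaved and removed first. That process runs while the fluid is going in, so even your first post-infusion sample may read low.

In pigs, most of the rise is over by the end of a half-hour infusion. Expect total-glucose results roughly 15–30% above enzymatic ones from then through four hours, but treat this as a provisional guide. The evidence is limited to one product in pigs, and these steps will show what holds in dogs.

1. Digest the plasma in hot alkali, precipitate the HES with ethanol, hydrolyze it in acid, and neutralize. Treat the standards identically.
2. Assay every hydrolysate with both hexokinase and o-toluidine, which also detects substituted glucose. Include glucose standards to obtain unsubstituted glucose, U, and total glucose, T, before conversion to HES.
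3. Measure U/T in the leftover fluid. It should be near 1 − DS₀, where DS₀ is the starting substitution, giving 0.58 here.
4. Spike ice-cold predose plasma with that fluid and process it immediately. The two assays should give matching HES concentrations. Never use the end-of-infusion sample for this check or to scale one assay to the other, because you could erase most of the real difference.
5. Report the o-toluidine concentration at every time.
6. Calculate DS = 1 − U/T for each sample. The ratio of o-toluidine to enzymatic HES is (1 − DS₀)/(1 − DS), so a DS of 0.52 would give about 1.21. Both figures come from the same readings, so their match confirms nothing independently.
7. Test the change from fluid to first sample separately from later drift, and do so for each dose if you add others. Draw blood during infusion if you want to see the onset.

If the assays agree in the spike but diverge in treated dogs, that supports a real change in the polymer.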